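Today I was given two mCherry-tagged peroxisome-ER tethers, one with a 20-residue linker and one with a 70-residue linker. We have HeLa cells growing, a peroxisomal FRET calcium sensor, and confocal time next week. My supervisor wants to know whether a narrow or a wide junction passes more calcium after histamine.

The standard comparison uses equally bright cells, but equal brightness won't leave spacing as the only variable. One linker might target poorly while the other pulls peroxisomes toward the nucleus. Meanwhile, native ACBD5 contacts could make both look competent.

So I'll start control and ACBD5 siRNA on Monday, add the sensor plus either tether or a non-bridging control on Wednesday, and image all six groups on Thursday. A blot and prestimulation tracking will tell me whether ACBD5 is down and peroxisomes have come loose.

For every cell, I'll score mCherry on peroxisomes and how far they sit from the nucleus, then compare like with like. I'll give 100 µM histamine in calcium-free buffer and restore 1 mM calcium after recovery, expecting knockdown mainly to affect the first response. I want baselines, peaks, rises and parallel cytosolic recordings.

My key test is the tether-by-knockdown interaction, with transfections as replicates. Precedent is slim, so next week is a pilot. I won't credit junction width without electron microscopy and comparable targeting, position, contact extent and cytosolic signals.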